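Anyone making non-infectious virus-like particles would assume that structural protein spun down from culture fluid represents particles. Yet a mutant that builds no recognisable particles can give a strong band, probably because clumped protein leaves cells on membrane scraps that also sediment. Microscopy is needed to tell them apart.

In general, a separation collects everything that behaves like its target.

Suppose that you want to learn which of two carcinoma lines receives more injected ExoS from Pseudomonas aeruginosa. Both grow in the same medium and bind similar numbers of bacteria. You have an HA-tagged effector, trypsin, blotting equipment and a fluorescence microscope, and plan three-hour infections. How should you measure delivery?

The tempting method, blotting whatever survives trypsin, defines delivery by a separation. Anything else that survives will swell the total.

| Role | Particle assay | Delivery assay |
|---|---|---|
| Selection | Sedimentation | Protease protection |
| Target | Assembled protein | ExoS injected from outside |
| Likely extra | Protein on membrane scraps | ExoS from internalized bacteria |

The line that engulfs more could therefore be wrongly judged easier to inject.

Equal binding does not make the band a measure of injection. Although this bacterium is mainly extracellular, uptake can differ severalfold between lines, and the band can follow it. Colony counts pool both populations, so accompany the blot with matched chamber slides. Label external bacteria with an antibody, then fix, permeabilize and label all bacteria in another colour. Those bearing only the second colour are internal. Count both classes in about 150 cells per condition. If the ratio of bands follows the ratio of internal bacteria, report more cell-associated ExoS accompanying more uptake.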